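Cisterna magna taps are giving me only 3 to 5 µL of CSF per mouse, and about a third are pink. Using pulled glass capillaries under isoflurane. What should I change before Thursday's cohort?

Concentrate on a dry field and a shallower puncture, since nicking a vessel or touching the brainstem both bloodies the sample and blocks flow. Your volumes aren't far off, as 5 to 10 µL is realistic for an adult.

1. Fix the head in ear bars at about 135 degrees to the body so the membrane is taut. Keep the mouse warm and breathing freely on 1.5 to 2% isoflurane.
2. Separate the muscles bluntly along the midline under a microscope. Stop all oozing, rinse and swab the dura dry.
3. Use a fresh capillary trimmed to a sharp bevel, roughly 50 to 100 µm across, because very fine tips clog.
4. Enter beside the dorsal spinal artery, ideally with a micromanipulator, and stop as soon as fluid rises.
5. Wait five to ten minutes without suction. If flow stalls, withdraw slightly or rotate the bevel.

Pink from the outset suggests surface blood or a dural vessel, whereas pink appearing later suggests excess depth or suction. Spin immediately at 2,000 g for ten minutes at 4°C before freezing, and flag pink samples, since plasma proteins remain.

Practise on two or three spare mice before Thursday, and check whether your assay tolerates dilution, as a clean 4 µL may be enough.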